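A control that nudges the outcome in the treatment's direction makes the treatment look weak. Consider mice choosing between familiar and unfamiliar maze arms. Optogenetic light during the delay and test can abolish their preference even without the light-sensitive protein, perhaps because the flashes distract them, leaving no room to detect impairment.

Or consider rats injected with vancomycin to bypass the gut. Their microbe-related blood metabolites drop much as they do after swallowing it, possibly through drug excreted in bile. Treat these animals as the baseline, and you may underrate the microbes' contribution.

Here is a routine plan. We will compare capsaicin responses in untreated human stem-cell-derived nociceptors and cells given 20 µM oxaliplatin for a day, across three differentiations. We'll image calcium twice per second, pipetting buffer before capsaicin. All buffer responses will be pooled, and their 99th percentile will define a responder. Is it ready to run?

This plan also trusts a procedure to be inert, so anything that procedure triggers will be mistaken for background. Like the flashes and injections, buffer can act, here by mechanically stimulating oxaliplatin-treated neurons. Once more than 1% of pooled cells react, the percentile lands among real responses. Sharing it undercounts capsaicin responders in both groups, and sensitization may be missed.

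Change the scoring first. From untreated wells alone, establish a ceiling above buffer noise but beneath clear agonist responses. Calculate the buffer mean plus three standard deviations for each well, and use the lower of the two values. Score mechanical responders separately, as cells whose buffer response tops the fixed ceiling.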